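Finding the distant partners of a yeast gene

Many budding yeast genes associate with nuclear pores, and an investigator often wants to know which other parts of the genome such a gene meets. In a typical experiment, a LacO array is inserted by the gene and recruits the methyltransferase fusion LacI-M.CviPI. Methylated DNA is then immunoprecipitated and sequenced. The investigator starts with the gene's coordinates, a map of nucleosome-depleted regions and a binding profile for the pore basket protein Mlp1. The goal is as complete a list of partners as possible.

These data arise when the array-bound enzyme encounters accessible DNA and leaves a stable mark. The marks accumulate, recording where the array has traveled. An array beside a pore attachment site probably travels little, whereas one on a longer tether explores more space. Inserting as close as possible therefore works against discovery. Within about 3 kb of the anchor, expect several-fold to over tenfold fewer distant contacts than at 6–9 kb, even with equally strong local methylation.

1. Measure from each candidate insertion to the nearest Mlp1 peak, looking in both directions.
2. Choose a site about 7–9 kb from that peak. This is the most consequential decision. Much farther out, the partners increasingly lie away from pore sites. Reserve 2–3 kb for selecting only the closest partners.
3. Integrate 256 LacO repeats and induce the enzyme weakly for about two hours. Titrate the inducer to maximize local methylation relative to a strain with the enzyme but no array.
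4. Sequence the immunoprecipitated DNA and count reads per nucleosome-depleted region, since fixed bins dilute the signal.
5. Call gains over the control at log2 fold change above 0.7 and adjusted P below 0.05. Classify those beyond 30 kb or on other chromosomes as long-distance.
6. Compare the Mlp1-bound fraction of partners with that of all nucleosome-depleted regions. Test pore dependence by deleting both MLP1 and MLP2.
7. Confirm selected pairs by targeted 3C, because 4C, Hi-C and Micro-C usually miss them.
8. Report the anchor distance with every count, and compare loci only at similar distances.

The recommended spacing is a working choice based on limited evidence. Local context may contribute, and the mobility explanation is inferred. To check a sparse result from a close array, move it past 6 kb and repeat. The rule is untested for other anchors, array lengths and organisms, and should not be assumed for ligation assays.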